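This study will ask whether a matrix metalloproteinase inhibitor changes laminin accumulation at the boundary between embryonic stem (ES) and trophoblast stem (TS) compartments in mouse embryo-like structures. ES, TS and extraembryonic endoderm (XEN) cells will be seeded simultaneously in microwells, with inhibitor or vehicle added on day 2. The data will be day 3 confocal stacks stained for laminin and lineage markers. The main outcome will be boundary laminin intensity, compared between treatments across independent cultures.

The outcome requires a true ES–TS boundary. Excess XEN can envelop ES and separate it from TS, so measuring every coated structure could mix ES–XEN boundaries into the result. Seeding will therefore start at four to five XEN, five to six ES and about fourteen TS cells per microwell.

Because laboratories disagree in their results and the threshold is uncertain, an untreated pilot will compare five with ten XEN in our lines, at constant ES and TS numbers. In each of three repeats, about 100 structures per dose will be scored on days 1 and 3 for TS exclusion, coat completeness and correct form, using Oct4, Tfap2c and Gata4.

Laminin will be measured only where one ES compartment directly meets one TS compartment beneath a common XEN monolayer. We will budget for about one in seven structures qualifying, and report that fraction for each treatment.

Both arms will receive the low XEN dose unless ten consistently produces more correct structures with no rise in exclusion.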